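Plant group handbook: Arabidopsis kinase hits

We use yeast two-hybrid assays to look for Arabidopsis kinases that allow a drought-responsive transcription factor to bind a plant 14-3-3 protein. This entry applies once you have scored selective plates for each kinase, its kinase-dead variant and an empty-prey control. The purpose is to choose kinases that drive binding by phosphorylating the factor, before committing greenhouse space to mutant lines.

1. Retain every reproducible, prey-dependent hit, even when its dead variant grows. A kinase can tether the factor to 14-3-3 and phosphorylate it too. Tethering alone may give full growth, leaving phosphorylation undetermined.

2. Express the factor in protoplasts with active kinase, dead kinase or empty vector, checking that levels match. This separates catalysis from mere presence. The approach rests on limited mammalian evidence, so include a known kinase-substrate pair.

3. Immunoprecipitate the factor and divide phosphoprotein stain by total protein, which corrects for unequal recovery.

4. Capture the factor from equivalent lysates on immobilized 14-3-3 and divide bound by input, because added phosphate need not improve binding.

5. Select kinases whose active form lifts both ratios above both controls beyond replicate variation. Write "not detected" for the others, as the stain may overlook one site.

6. Titrate both forms in a reporter assay. Start with the clearest cases, which needed activity in yeast and do not co-immunoprecipitate with 14-3-3. Mutant plants must then test whether the endogenous kinase matters.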